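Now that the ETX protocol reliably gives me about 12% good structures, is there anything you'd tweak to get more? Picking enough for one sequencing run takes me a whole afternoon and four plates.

I'd try one round of tuning, but 12% is respectable for ETX, and faster picking may save you more time than better assembly. In order, I would do the following.

1. Check how many you need. For single-cell sequencing, dissociate ten structures, count the viable cells and work back from your loading target, allowing for losses. For low-input bulk RNA sequencing, a few per replicate can suffice.

2. Pick in two passes. Flush the structures into a non-adherent dish with a wide-bore, BSA-coated tip, swirl them to the centre, and sweep up plausible ones before judging them properly. A lineage reporter makes this much quicker.

3. Titrate the cell ratio. Starting numbers are typically around 6 ES, 5 XEN and 16 TS cells per microwell. Try TS and XEN separately at 0.7 and 1.4 times your current dose, beside your usual condition. Score 100 failures first to guide you: small or missing TS compartments call for more TS, endoderm still patchy on day 3 for more XEN, and wrapped ES balls for less XEN. Partial coverage on day 1 is normal. Raise XEN cautiously, since it binds ES more strongly than TS does, and around ten per microwell can enclose the ES cluster and shut TS out. This may not hold in every lab, so check that ES and TS still touch at each dose.

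4. Tighten up the starting cells. Use low-passage, subconfluent cultures, especially for TS cells, which differentiate readily. Remove feeders, strain out clumps, and let the cells settle evenly. If you don't already use it, try 5 to 10 micromolar Y-27632 for the first day only.

5. Feed gently. Add medium slowly down the wall, since structures that hop between microwells tend to fuse.

If that gains little, the bigger change is replacing XEN cells with ES cells that transiently express inducible Gata4. These iETX embryoids generally form more efficiently and develop further, but need a new line and won't be directly comparable with your existing data.

I'd only adopt a tweak that wins in three runs, and I wouldn't switch midway through a sequencing series. If the long afternoon remains, consider a fixation-compatible kit, which lets you bank shorter picking sessions and reduces stress artefacts from waiting.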